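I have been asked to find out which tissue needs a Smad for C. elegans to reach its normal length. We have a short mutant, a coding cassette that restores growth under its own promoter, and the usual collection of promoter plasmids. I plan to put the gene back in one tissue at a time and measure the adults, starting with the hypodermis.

I should start with elt-3, expecting partial rescue. The collagen promoters rol-6 and dpy-7 can be active in the hypodermis yet restore no length when driving a Smad.

Testing tissues only one at a time could also mislead me. If my hypodermal construct fails, I will co-inject it with pharyngeal constructs (myo-2 plus marg-1) and compare that mix with the pharyngeal pair alone. A larger gain over non-transgenic siblings would suggest that the hypodermis contributes. Labs report mixed results with these promoters, so I will check the ranking in several lines.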